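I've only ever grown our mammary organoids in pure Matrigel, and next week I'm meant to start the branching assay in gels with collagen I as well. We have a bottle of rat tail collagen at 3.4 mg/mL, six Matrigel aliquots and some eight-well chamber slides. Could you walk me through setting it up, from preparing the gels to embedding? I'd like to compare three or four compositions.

I'd compare pure Matrigel, 1:1 and 3:7 Matrigel:collagen, and pure collagen. Expect rounded buds in Matrigel, longer branches in the blends and more invasive protrusions in collagen. Thaw about 0.8 mL of Matrigel overnight at 4°C, and work on ice.

- Mix 880 µL collagen, 100 µL 10x DMEM and roughly 20 µL 1 M NaOH, giving 3 mg/mL. Add the NaOH gradually until salmon pink, checking for pH 7.2 to 7.5.
- Leave on ice for about an hour, until slightly cloudy, to start fibre assembly.
- Make 400 µL of each gel. The blends need 200 µL of each component, or 120 µL Matrigel plus 280 µL collagen.
- Coat two wells per condition with 30 µL of the matching gel and set for 15 minutes at 37°C, so organoids can't reach the glass and spread.
- Pellet about 400 organoids per condition, resuspend in the remaining gel and plate 120 µL per well on a 37°C block.
- Incubate for 45 to 60 minutes, then gently add 300 µL warm medium with 2.5 nM FGF2.

Feed every two or three days and score the percentage with three or more branches on days five to seven. Mixing dilutes both networks, so the 1:1 blend (1.5 mg/mL collagen) may be softer than either pure gel. Measure stiffness before attributing branching differences to composition alone.

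Try a cell-free batch this week. If it stays runny, recheck the pH before suspecting the bottle. If only the 1:1 blend is fragile, raise its collagen share.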